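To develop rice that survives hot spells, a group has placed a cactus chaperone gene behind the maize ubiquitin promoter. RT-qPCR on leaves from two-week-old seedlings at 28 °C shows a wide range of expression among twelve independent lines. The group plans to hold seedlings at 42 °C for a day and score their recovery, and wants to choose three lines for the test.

Expression was measured at 28 °C, but the gene has to work at 42 °C.

**1. Why does that matter with a constitutive promoter?**

Heat can change promoter activity and RNA stability. The leading line at 28 °C could lose its transcript during treatment, making a protective chaperone appear useless. Evidence for this problem is limited to salt stress, so only measurement will show whether it applies here.

**2. How should the three lines be picked?**

Sample all twelve and wild type at both temperatures, at the assay's age and timing, with at least three independent pools each. Use references verified as stable in heat to calculate ΔCt = Ct(transgene) − mean Ct(references). Pick the three with the lowest ΔCt at 42 °C. Report retention, 2^−(ΔCt at 42 °C − ΔCt at 28 °C), beside their recovery scores.

**3. What if retention falls below one by more than replicate variation?**

One affected line points to its insertion site and can be replaced. Several independent affected lines point to the construct, and poor recovery would then leave the chaperone's value unresolved.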